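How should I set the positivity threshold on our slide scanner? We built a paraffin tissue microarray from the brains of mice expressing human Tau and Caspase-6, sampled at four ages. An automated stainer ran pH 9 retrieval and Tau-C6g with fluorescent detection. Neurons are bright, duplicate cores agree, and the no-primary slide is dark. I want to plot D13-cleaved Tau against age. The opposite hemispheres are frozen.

No threshold will make that fluorescence specific. In paraffin, Tau-C6g also labels wild-type mouse brain, which lacks its epitope, so an unknown target could explain your whole curve. Your dark slide says nothing about what the primary binds.

Move to denaturing western blots of the frozen hemispheres:

1. Prepare RIPA lysates with protease and phosphatase inhibitors, adding wild-type and human-Tau-only mice.
2. For a standard, digest 200 ng of recombinant human Tau with 330 ng of active Caspase-6 at 37°C for one and four hours. Also digest 100 µg of heat-cleared, acetone-precipitated brain protein containing human Tau.
3. Run these and undigested controls beside 20 µg of each lysate.
4. Probe with Tau-C6g, diluted to detect only the cut standard, and a light-chain-specific secondary. Confirm on parallel blots that digestion removes Tau12 signal while total Tau persists.

Accept Tau-sized bands absent from wild-type brain and intact recombinant Tau. Credit Caspase-6 only if they exceed those in Tau-only mice. Don't plot empty lanes as zero, because the antibody can miss cleaved brain Tau and its sensitivity in vivo is unproven.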